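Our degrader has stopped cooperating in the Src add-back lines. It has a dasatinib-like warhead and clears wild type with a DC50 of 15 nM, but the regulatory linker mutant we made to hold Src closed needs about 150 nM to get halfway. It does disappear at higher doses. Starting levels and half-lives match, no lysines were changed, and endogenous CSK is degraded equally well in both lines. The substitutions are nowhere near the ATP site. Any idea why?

My best bet is that closing Src has weakened warhead binding. Dasatinib-like compounds generally favor the active, αC-helix-in kinase conformation, whereas docking of the SH3 and SH2 domains stabilizes the αC-out state. A linker mutation can therefore change the ATP site from a distance, and needing more compound to achieve degradation fits that well. Your CSK result and matched turnover argue against problems with uptake or the degradation machinery.

The other serious possibility is that the degrader binds normally, but closed Src recruits the ligase poorly or presents its lysines badly. Closing Src can also change its localization, and thus ligase access, though I'd pursue that last.

To separate these, measure engagement of both proteins in cells, ideally by NanoBRET, titrating the free warhead and the degrader from about 0.1 nM to 3 µM. Pretreat for an hour with 1 µM MLN4924 to prevent degradation, assuming you recruit CRBN or VHL. Determine tracer affinity for each protein, since the mutation may shift that too. Without NanoBRET, competition against kinase inhibitor beads in lysate, followed by a Src blot, is a reasonable substitute.

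If warhead binding shifts roughly tenfold, you have your explanation. An open mutant such as Y530F (human numbering) makes a useful comparison, and an αC-out-selective warhead is the logical redesign. If binding is unchanged, compare ternary complex formation by ligase co-IP or NanoBRET. Weak recruitment calls for a different degrader linker length or attachment point, while normal recruitment with poor ubiquitination would push me toward another ligase.

If you just need the mutant gone, try 0.5 to 1 µM at 6 and 24 hours, watching for a hook effect. Include a matched control that cannot bind the ligase, because those doses will also inhibit other dasatinib targets.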